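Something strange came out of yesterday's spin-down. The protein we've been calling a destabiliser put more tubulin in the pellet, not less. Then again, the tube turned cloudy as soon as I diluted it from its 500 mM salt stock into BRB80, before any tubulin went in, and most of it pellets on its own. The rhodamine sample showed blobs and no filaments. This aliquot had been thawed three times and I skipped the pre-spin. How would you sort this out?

Your protein is most likely aggregating when the salt drops and dragging tubulin into the pellet. That fits the cloudiness and the blobs, so this run doesn't tell you whether it destabilises microtubules.

I'd sort out solubility first, without tubulin:

- Thaw a fresh aliquot and pre-spin it at about 100,000 g for 10 minutes at 4 °C, then remeasure the concentration.
- Dilute into BRB80 with 1 mM DTT and 0, 50, 100 or 150 mM KCl, counting salt carried over from the stock. Incubate and spin as in the assay, then run supernatants and pellets on a gel.
- If it stays soluble throughout, blame the old aliquot and switch to single-use ones. If it needs salt, use the lowest that works.

Round blobs that fuse and dissolve when you restore the salt suggest condensates, which can also recruit tubulin. Irregular, persistent clumps suggest aggregates. If neither clears at usable salt, try less protein, a pH nearer 7.4 or a solubility tag.

Then repeat with preformed GMPCPP or taxol microtubules, around 2 µM tubulin, titrating your protein from roughly 50 nM to 1 µM. Include protein-only and microtubule-only tubes at matched salt, since salt itself affects stability, and spin warm. Check the rhodamine sample alongside, because a destabiliser should leave fewer or shorter filaments as well as more tubulin in the supernatant.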